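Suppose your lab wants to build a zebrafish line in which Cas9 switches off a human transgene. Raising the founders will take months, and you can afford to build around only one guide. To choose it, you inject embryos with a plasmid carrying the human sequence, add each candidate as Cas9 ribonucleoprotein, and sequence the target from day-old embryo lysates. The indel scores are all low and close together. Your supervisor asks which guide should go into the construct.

Don't commit those months yet. Your lysates include cytoplasmic plasmid, which probably escapes editing and can flatten real differences into noise. Your eventual transgene will be nuclear, so measure the nuclear copies. Repeat the injections with about twice the ribonucleoprotein you use for genomic targets. Then comes the crucial part: homogenize on ice, pellet the nuclei, and spin them twice through a 1 M sucrose cushion before extracting DNA. Choose your guide from that ranking. Support for this approach is still modest, so include a cloned fish target with a trusted guide as your check.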